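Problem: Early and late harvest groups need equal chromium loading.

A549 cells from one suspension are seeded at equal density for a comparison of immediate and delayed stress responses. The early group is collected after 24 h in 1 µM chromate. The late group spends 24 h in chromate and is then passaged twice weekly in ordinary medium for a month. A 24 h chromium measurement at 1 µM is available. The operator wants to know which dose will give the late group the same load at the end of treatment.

Explanation: When A549 cells are passaged for weeks with chromate continually present, their intracellular chromium can level off at around a third of the first day's value. That estimate rests on little evidence, but it is a reason to measure the chronic level before choosing an acute dose in such designs.

Here, the late group leaves chromate after one day, just as the early group does. The loads are being matched at that moment, before any passaging, so the existing measurement applies to both groups.

Action: Give both groups 1 µM for 24 h, using the same medium volume and the same chromate stock. No chronic pilot or dose adjustment is needed. As a routine check, wash and harvest a sister dish from each group when treatment ends. Divide the chromium amount by the product of cell number and mean cell volume, and subtract the untreated value. Report this as the load at the end of treatment, since division will dilute the late group's chromium over the following month.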